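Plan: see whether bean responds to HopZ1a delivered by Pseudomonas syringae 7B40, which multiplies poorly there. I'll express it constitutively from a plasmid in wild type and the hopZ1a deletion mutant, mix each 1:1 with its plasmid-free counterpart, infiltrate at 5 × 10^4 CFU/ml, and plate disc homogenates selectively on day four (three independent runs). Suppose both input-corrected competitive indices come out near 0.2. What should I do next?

A competitive index divides the output ratio of two strains by their input ratio, so restrictions acting equally on both cancel. At this low dose they form mostly separate microcolonies, and local defence falls mainly on the bacteria that trigger it.

Could 7B40 grow too poorly to reveal any further restriction? That would push the indices towards 1 and make a null result hard to read. Values near 0.2 mean the expressing strains ended up about fivefold behind, so the assay had room to detect a difference. Agreement between the two backgrounds also suggests that the native gene adds little under these conditions.

The result fits a bean defence response to HopZ1a, so the next step is to test whether it needs the effector's activity. I'll repeat the same competitions with catalytically inactive HopZ1a (C216A) in the same vector, alongside the active construct. An index returning to about 1 would tie the disadvantage to HopZ1a activity, whereas one staying near 0.2 would point to plasmid cost, plasmid loss or an activity-independent effect.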